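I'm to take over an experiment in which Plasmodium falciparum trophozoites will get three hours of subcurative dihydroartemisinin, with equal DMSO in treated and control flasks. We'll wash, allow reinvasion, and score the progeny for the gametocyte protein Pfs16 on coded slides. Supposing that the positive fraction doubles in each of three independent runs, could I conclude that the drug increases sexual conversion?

Most people would ask about the solvent, but both arms get the same amount.

I'm more interested in using an early protein to stand for a cell's fate, since that overcounts whenever expression and development come apart. They can do so when rings receive this drug and are stained in that very cycle. Pfs16 positivity can then rise without detectably more gametocytes, and I would need day-4 morphology or an independent reporter to claim induction.

But I'll be staining the offspring of the treated parasites. In the cycle after exposure, Pfs16 agrees with reporters and Giemsa counts, so the marker does track the outcome I care about. I'll run the assay as written and, if the doubling is consistent, conclude that this pulse increases conversion in the following cycle.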